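A method that recovers some sequences more readily than others gives a distorted picture, and running more of it gives the same picture. Today's reading offered an example from bacteria with extreme GC content. Assemblers that begin with short reads can drop whole gene clusters, possibly through library bias or repeat collapse, while depth and contig counts look excellent. Those summary figures can't say what was recovered from that particular genome. It takes a separate long-read assembly and the raw reads to find out.

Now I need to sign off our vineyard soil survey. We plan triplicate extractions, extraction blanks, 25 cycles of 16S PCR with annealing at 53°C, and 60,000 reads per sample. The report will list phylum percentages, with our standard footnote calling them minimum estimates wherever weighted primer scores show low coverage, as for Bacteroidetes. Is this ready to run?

The plan lets a summary statistic vouch for a selective step, with nothing independent behind it. Uneven recovery would pass every replicate and blank unnoticed. PCR is my assembler, and the coverage score is my reassuring contig count. The comparison has a limit, because omitted clusters are simply losses, whereas my percentages must total a hundred. Any phylum amplifying above the sample's average gains, possibly even a mismatched one at this temperature. Our footnote could label an overestimate a minimum.

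It isn't ready, then. A phylum with low predicted coverage can be overrepresented, so the footnote goes. I'll add total mismatch counts for comparison with the weighted scores, since modest evidence suggests they track reads better. I'll also add qPCR on the same extracts for total bacteria, Bacteroidetes and the dominant groups, with plasmid standards and checks on efficiency and melting curves. We'll examine read-to-qPCR share ratios for inflation as well as loss, and take any important discrepancy to a mock community or shotgun sequencing.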